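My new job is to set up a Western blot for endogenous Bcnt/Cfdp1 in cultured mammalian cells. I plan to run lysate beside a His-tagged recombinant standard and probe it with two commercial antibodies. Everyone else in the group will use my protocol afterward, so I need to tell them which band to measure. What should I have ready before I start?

I'm tempted to accept whatever both antibodies detect near the standard, but their shared 50 kDa signal could well be off-target. Cfdp1 appears to run around 45 kDa, although that rests on unquantified blots and one knockdown line. So I need my own knockdown, verified at the RNA level. I'll load equal amounts of control and knockdown lysate, check total protein staining, and probe with antibodies against unrelated regions. I'll judge every band, including faint ones. The band that weakens with every antibody goes into the protocol, and if none does, I'll leave the identity open.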